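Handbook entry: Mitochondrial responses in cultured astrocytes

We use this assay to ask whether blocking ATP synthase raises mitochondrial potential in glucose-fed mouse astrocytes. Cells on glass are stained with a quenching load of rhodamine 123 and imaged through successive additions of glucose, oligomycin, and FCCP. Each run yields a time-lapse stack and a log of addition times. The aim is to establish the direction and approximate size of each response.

The customary analysis averages each whole cell and treats a decrease as hyperpolarization. This requires mitochondrial brightness to remain fixed, yet oligomycin can lower it without any voltage change. Mitochondria so dominate the total that slight dimming produces a convincing, repeatable step. This is known in insulinoma cells, and whether astrocytes share it must be checked. Steps 4–6 matter most.

1. Stain with 10 µg/mL dye for 30 minutes at 37°C and wash. This establishes quenching.
2. Image at 60×, NA 1.4, and roughly 0.2 µm per pixel through baseline, glucose, oligomycin, and 1 µM FCCP. Without resolved nuclei, the oligomycin response cannot be interpreted.
3. Spatially high-pass filter a copy of the stack. This separates mitochondria from diffuse fluorescence.
4. Project the filtered copy's maximum over time and mark nuclear patches free of mitochondria. The organelles move, so a single frame cannot verify a patch.
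5. Read those patches in the original stack as (F − background)/(baseline F − background). The nucleus shares dye with the cytosol, so lower values indicate hyperpolarization. FCCP must raise the value, confirming that the patch detects released dye.
6. Graph nuclear, filtered mitochondrial, and whole-cell intensities together. A steady nucleus with decreases in the other two points to dimming and gives no support for hyperpolarization. It does not imply absent ATP synthesis.
7. Confirm in sister cultures, because nuclear values are only semiquantitative. Equilibrate for 2–3 hours with 7.5 nM TMRM, a bis-oxonol plasma membrane indicator, and 1 µM each of tetraphenylborate and zosuquidar. Keep all four present while repeating the treatments. This nonquenching assay escapes the artifact.
8. Calibrate that run by recording 20 minutes of TMRM decay in valinomycin, antimycin, and oligomycin. Step potassium to 80 mM, then depolarize fully with paraformaldehyde and gramicidin in high potassium. Obtain millivolts with a kinetic redistribution model and measured mitochondrial volume fraction and dye binding, since both affect brightness.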